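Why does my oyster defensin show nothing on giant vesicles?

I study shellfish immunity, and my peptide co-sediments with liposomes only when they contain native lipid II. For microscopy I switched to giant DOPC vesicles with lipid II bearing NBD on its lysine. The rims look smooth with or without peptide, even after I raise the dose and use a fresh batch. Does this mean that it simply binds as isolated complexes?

You cannot tell yet, because your two assays used different molecules. The microscopy probe has a dye on the pentapeptide, and ligands that engage this stem may fail to cluster it while clustering the natural lipid perfectly well. More peptide will not necessarily help.

Move the NBD to the far tip of the isoprenyl chain by clicking NBD-alkyne onto omega-azido lipid II. The pyrophosphate, sugars and stem then stay intact. Put about 0.4 mol% into your vesicles, excite at 488 nm and compare treated with untreated rims.

Also repeat your sedimentation assay with each probe beside native lipid II. Lost binding would expose a bad probe, but retained binding would not clear it, since the dye might obstruct assembly afterwards.

Finally, test without any dye. Atomic force microscopy on supported bilayers with 1 mol% native lipid II will do, provided you include bilayers lacking it. This matters because the label effect has been described for just one ligand, and yours could instead be sensitive to changes in the tail.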